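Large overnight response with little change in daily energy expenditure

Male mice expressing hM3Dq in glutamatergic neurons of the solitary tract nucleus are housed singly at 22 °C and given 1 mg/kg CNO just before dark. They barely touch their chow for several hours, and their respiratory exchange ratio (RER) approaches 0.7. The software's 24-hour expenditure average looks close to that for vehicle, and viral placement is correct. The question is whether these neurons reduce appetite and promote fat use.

A quick report of appetite suppression and increased fat burning could mislabel a torpor-like episode. Correctly targeted neurons can cause one when overdriven, and a two-hour drop in expenditure hardly moves a daily average.

**Check:** Export hourly gas exchange in ml/h and calculate kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000. A dip accompanied by cooling suggests torpor, without proving it.

**Fix:** Step CNO down through 0.3, 0.1 and 0.03 mg/kg, keeping vehicle and 1 mg/kg for comparison. Add body temperature readings before injection and after 2 and 24 hours. Repeat the feeding experiment at the weakest effective dose that lowers neither temperature nor expenditure. You may need about thirty times less drug, although thresholds are poorly mapped and each preparation needs testing.

**Confirm:** At that dose, remove chow an hour before a daytime injection and look for RER below vehicle. Test conditioned taste avoidance before claiming satiety.

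**If you cannot repeat:** State the dose and the reductions, and note that general metabolic suppression has not been ruled out.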